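Whenever preparation divides a sample into kept and discarded parts, the thing being sought may favour the wrong one.

Certain engineered bacteria turn fluoride into a fluorinated sugar phosphate. Harvest the cells alone and the pathway seems idle, because most of the product lies in the broth, having possibly leaked through damaged membranes.

River chemists face a similar loss when trapping organically bound metals on cartridges. At the water's natural pH, most carrier molecules are charged and run straight through. Both measurements describe only what the collection step was able to hold.

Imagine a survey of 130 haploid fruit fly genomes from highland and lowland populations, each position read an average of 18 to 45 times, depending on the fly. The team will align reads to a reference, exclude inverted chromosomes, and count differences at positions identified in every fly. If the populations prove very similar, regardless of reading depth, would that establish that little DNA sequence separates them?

Here too there is a discard pile, and a total will read low if its contents preferentially end up there. Positions that vary are the likeliest to go unidentified, and one failure among 130 flies is enough for rejection. Most variation therefore leaves with the broth, so to speak. The remainder resembles the reference, understating the distance between populations even as the influence of depth appears to fade.

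A microbiologist can simply assay the broth, but restoring positions is only half the remedy here, because thinly read genomes still look too alike. The team should compare each pair wherever both have calls, plot distance against depth, and find where extra reading stops adding much distance, perhaps around 25-fold. Genomes above that point should supply the estimate, and those below should be compared only at similar depths.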